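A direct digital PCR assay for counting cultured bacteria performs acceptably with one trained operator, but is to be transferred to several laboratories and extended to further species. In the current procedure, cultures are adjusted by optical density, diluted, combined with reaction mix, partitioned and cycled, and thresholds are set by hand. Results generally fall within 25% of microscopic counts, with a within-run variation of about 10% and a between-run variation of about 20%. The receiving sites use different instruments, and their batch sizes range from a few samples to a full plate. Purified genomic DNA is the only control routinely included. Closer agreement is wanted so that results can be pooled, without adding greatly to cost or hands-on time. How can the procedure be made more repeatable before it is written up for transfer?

The most useful change is a shared whole-cell control in every run. Between-run variation is twice the within-run figure, which points to sample preparation, and purified DNA cannot reveal differences in cell dilution or lysis. Prepare one large batch of single-use aliquots, store them at -80 °C, and set acceptance limits from 10 to 20 runs.

Next, standardise the cells. Fix the medium, growth phase and harvest density, since rapidly growing bacteria carry extra chromosome copies, and use a single-copy target near the replication terminus. Specify the diluent and mixing, with transfers of at least 10 µL. For each species, check clumping and compare initial heating times, such as 5, 10 and 15 minutes at 95 °C.

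Test holds of 0, 30 and 60 minutes in reaction mix, because cells that lyse before partitioning can inflate counts in large batches, then set a maximum. Fragile species such as gonococci may lyse in the mix even with quick handling, so check the shortest hold against microscopy too. If a species fails, validate loading cells first, then mix, then oil, so that released DNA stays in one well. This needs a chip that accepts successive additions, which some sites may lack.

Replace manual thresholds with a written rule tied to the controls on each instrument, and specify partition volume, minimum partition count and a loading range of about 0.1 to 1 cell per partition.

Finally, have each site run the same blinded samples on three days. Variation in both controls implicates the instrument or reaction setup, whereas variation in cells alone implicates handling or lysis. A stable site bias can be corrected against the shared material before pooling.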